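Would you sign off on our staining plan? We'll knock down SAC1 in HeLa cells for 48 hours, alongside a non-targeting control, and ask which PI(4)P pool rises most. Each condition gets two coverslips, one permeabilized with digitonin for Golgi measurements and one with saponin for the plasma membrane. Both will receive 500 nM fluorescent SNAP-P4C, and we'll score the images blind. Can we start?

One part needs tracing to its source, and that is the use of a separate preparation for each location of the same molecule. Arrangements like this usually arise to cover a particular reagent's blind spots. They tend to stay in the protocol after the reagent is replaced, still imposing their costs whether or not the need remains.

Your two detergents were chosen for anti-PI(4)P antibodies, but you are staining with a lipid-binding domain. Knockdown varies from cell to cell, and you would be comparing the Golgi of one cell with the surface of another, perhaps depleted to a different degree. You would lose the pairing that controls for this, and leave endosomes unscored altogether.

The split isn't needed with recombinant P4C, which stains all three pools at once in HeLa cells. Why antibodies behave differently hasn't been established, so keep closely to the conditions that work. Fix for 20 minutes in 4% paraformaldehyde and 0.2% glutaraldehyde prewarmed to 37°C, and quench with 50 mM ammonium chloride. Apply your probe with 0.5% saponin and 5% BSA for 45–60 minutes on ice, wash cold, and post-fix in 2% paraformaldehyde. Start once you have moved every coverslip to this procedure and added surface, Golgi and endosome markers, plus one for the endoplasmic reticulum, where PI(4)P builds up without SAC1 and where you will need a pilot to check that this stain detects it.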